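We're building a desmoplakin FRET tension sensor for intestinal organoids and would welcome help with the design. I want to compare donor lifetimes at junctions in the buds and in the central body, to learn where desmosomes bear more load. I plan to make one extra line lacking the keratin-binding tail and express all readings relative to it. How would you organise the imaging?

Add a donor-only line and a relaxation treatment to your first session. Your tailless construct will probably read shorter than the sensor, as most truncated controls do. However, two nuclear envelope sensors in mouse embryos read shorter than their controls while still responding to relaxation, so deleting a domain does not by itself establish zero force.

Image sensor and tailless organoids under matched conditions, each with vehicle and with a contractility inhibitor dosed for your cultures. Use donor alone to define zero FRET, and separate any very fast decay when fitting. Compare means, since equal spread does not indicate failure. Make sure tailless reaches the same junctions and reads similarly in buds and body.

Should the order reverse with only the sensor responding, keep to within-sensor differences. No response, or a shared shift, means you cannot yet infer tension.

The result to expect is a shorter, unchanged tailless reading, with the treated sensor moving at least partway towards it. Once you see that, adopt tailless as your baseline and compare buds with body as planned.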